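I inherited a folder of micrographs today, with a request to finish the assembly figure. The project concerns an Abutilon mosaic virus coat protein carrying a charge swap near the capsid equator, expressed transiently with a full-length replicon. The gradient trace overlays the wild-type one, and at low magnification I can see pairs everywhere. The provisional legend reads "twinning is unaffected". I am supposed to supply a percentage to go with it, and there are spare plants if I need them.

My first impulse is to divide pairs by total particles, but what would a failed interface look like here? With DNA this long, it could give lots of doubles, two closed isometric shells side by side. I could get a normal percentage from a protein that never makes a geminate. The matching trace only supports packaging, since a similar protein-to-DNA ratio gives a similar density. I'll change the legend to "paired particles" for now.

First I need to check the control. It must be wild-type protein expressed the same way, with the same replicon contributing no coat protein of its own. I expect some doubles and singles even there. I'll also compare the purification records, because doubles apparently come apart readily.

Most of my effort belongs at the waist of each pair. A straight line right across the particle earns a G. Two round contours with no such line get a D. Lone shells get an I, and doubtful objects go in their own column. I'll settle those rules on wild-type images and have someone rename the files before I score.

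The figure will give both G/(G + D + I) and G/(G + D). Should I find no geminates among n particles, my approximate 95% upper limit is 3/n, so I need about 300 to put it near 1%.

If the waists are blurry, I'll make two-dimensional class averages and compare them with a known geminate structure. A three-dimensional answer may take cryo-EM, as elongated particles mostly lie flat in stain.

This counting scheme hasn't been validated, and few mutants inform it, so I want an independent check. I'll use the spare plants for both proteins with half-length DNA. Singles alone from the mutant would suggest a defect, provided wild type makes geminates.

The old legend goes back only if true geminates match the control's frequency. If only the control has them, I'll write that the mutant forms shells but its geminate interface is disrupted.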